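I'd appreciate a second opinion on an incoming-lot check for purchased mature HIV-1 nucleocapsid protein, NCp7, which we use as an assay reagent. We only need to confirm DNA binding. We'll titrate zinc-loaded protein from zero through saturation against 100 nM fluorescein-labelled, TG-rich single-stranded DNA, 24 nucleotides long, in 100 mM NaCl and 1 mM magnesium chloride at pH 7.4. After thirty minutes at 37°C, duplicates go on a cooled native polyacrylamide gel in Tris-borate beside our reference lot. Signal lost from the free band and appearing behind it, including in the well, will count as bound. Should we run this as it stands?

Should the complex form in the tube? I expect so. Zinc-loaded NCp7 binds TG-rich single strands well, and 24 nucleotides offers room for several proteins. The salt and magnesium are moderate. At 100 nM DNA, the titration may reflect stoichiometry more than affinity. Does that matter? Not for confirming binding.

Where might the DNA go as protein rises? NCp7 can neutralise nucleic acids and gather them into aggregates. Those may never enter the gel. That would spoil a count of discrete shifted bands, but you count the well as bound. Some aggregate could also stick to the tube or wash out of the well. That would lower recovery near saturation. The lower titration points should still show retarded signal.

Could the free band vanish without binding? A contaminating nuclease could degrade the probe, since magnesium is present. But I wouldn't expect digestion to mimic the reference lot's pattern of shifts and well signal. What about fluorescein quenching? It could distort intensities. However, your rule requires signal to appear behind the free band, so dimming alone wouldn't pass.

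Will the complex survive the run? Tris-borate without EDTA avoids stripping zinc from the fingers. Cooling and low ionic strength both help to hold complexes together. Some dissociation might leave a smear, which still lies behind the free DNA. The alkaline buffer also keeps fluorescein bright.

Could damaged protein shift the probe through charge alone? It could, because NCp7 is very basic. So this gel won't certify folding or chaperone activity. But you only ask whether the lot binds DNA, and the adjacent reference should expose a large loss of potency.

Yes, run it as it stands. I'm confident it suits this purpose. A shift over about the same concentration range as the reference is reasonable grounds to accept the lot.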